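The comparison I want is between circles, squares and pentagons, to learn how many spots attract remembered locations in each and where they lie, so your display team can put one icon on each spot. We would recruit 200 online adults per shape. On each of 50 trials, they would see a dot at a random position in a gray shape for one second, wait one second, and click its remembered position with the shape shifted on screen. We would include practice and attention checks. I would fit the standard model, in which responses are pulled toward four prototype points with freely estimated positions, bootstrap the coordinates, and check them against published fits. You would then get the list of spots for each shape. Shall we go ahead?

Each trial gives you a true dot position and a click, and the difference between them is an error with a size and direction. Spots are inferred from where those errors converge, and the model does that inferring. So both the clicks and the model have to be able to reveal the real pattern.

Could the clicks reflect screen position or carelessness? Shifting the shape makes screen coordinates unhelpful, and your practice and attention checks should limit guessing. Could there be too few? With 200 people doing 50 trials, you have 10,000 errors per shape. Divide a shape into 100 equal patches and each holds about 100, which cuts random error in a patch's average to roughly a tenth of the single-trial scatter. Neither worries me.

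The model is more troubling. Its four points can move, but there are always four, and the number is half of your question. Four is plausible for a square, with its four corners and quadrants. A pentagon looks the same after a fifth of a turn, so if attraction follows its geometry, you would expect five spots, or perhaps six or ten. Four points would have to merge or omit some, potentially putting an icon where nothing attracts memory. A circle might have quadrant spots, but could also have a continuous ring.

Would your checks expose that? Bootstrapping measures how stable the coordinates are given four points, and a wrong compromise can be very stable. Agreement with other four-point fits would only repeat the assumption.

I would keep the data collection, but change the analysis before we go ahead. I am confident it cannot establish the count as written, and think a wrong pentagon list is likely. Map the smoothed errors without assuming any prototypes, then compare models with different numbers of spots, including a ring, on held-out participants. The display team should get only those spots where the map and the best-predicting model agree.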